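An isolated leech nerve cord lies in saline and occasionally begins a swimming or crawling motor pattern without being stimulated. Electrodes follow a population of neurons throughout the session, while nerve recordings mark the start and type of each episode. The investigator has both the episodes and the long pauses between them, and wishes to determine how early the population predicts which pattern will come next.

Model the activity as a random walk between two reflecting walls, one permitting swimming and the other crawling. An episode starts only if the walk touches a wall while a rare, independent gate is open. The walk usually crosses many times before that happens, so its present position says almost nothing about the next episode.

Now select moments a time t before episodes. Every selected path ends at its wall, and memory of that endpoint fades backward with relaxation time τ. For t around τ or longer, ideal accuracy is approximately 1/2 + (2/π)exp(−t/τ), giving 73% at τ and 53% at 3τ. Thus τ sets the apparent lead. The selected classes really differ, so permuting labels cannot expose the problem.

Since conditioning on the endpoint created the ramp, the chief remedy is to remove that conditioning. Take past-only windows at regular times throughout the pauses. Label them by next episode, and by swim, crawl or nothing within several horizons. Preserve natural test frequencies. Grouping by time remaining would condition on the endpoint again.

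Prediction then means that signal S lowers the entropy H of outcome R, so that I = H(R) − H(R|S) is positive. Estimate this as the log loss saved on held-out blocks by including S, treating type and timing separately.

The model also supplies the proper null. Cluster activity into states and estimate transitions at step Δt, choosing history length by held-out likelihood. Memory shrinks each step by |λ|, the second-largest eigenvalue magnitude. Setting |λ| = exp(−Δt/τ) gives τ = −Δt/ln|λ|, which should be stable across state counts. Simulate this chain, gate episodes independently from outcome-associated states at the observed rate, and decode the aligned output. A matching ramp means the onset does not demonstrate early commitment.

Real prediction remains possible, especially when pauses are comparable to τ, but claim it only at horizons passing the forward test. This argument is idealized and unvalidated on recordings. It demands abundant data, so check that estimates settle as blocks are added.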